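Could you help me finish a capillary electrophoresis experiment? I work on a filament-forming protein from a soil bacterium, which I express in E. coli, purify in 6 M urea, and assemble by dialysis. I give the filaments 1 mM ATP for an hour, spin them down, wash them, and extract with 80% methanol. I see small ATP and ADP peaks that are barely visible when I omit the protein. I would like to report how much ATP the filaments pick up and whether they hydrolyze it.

Start by extracting filaments from that preparation that have had no contact with added ATP. Both of your peaks could include nucleotide acquired inside E. coli, since urea and dialysis do not guarantee its removal. Leaving out the protein also leaves out this source, making old ATP look like uptake and old ADP look like product. How often this matters is not well established, so check each preparation.

1. Set up replicate tubes of filaments with ATP (A), ATP alone (B), filaments alone (C), and buffer (D).
2. Withdraw whole-mixture aliquots at the start and throughout the hour. Spin, wash, and extract the remainders identically, measuring the protein recovered.
3. Convert the peaks to moles using standards in a nucleotide-free matrix. Standards prepared in filament extract would bury the background in the intercept.
4. Report (A − B)/monomer, (C − D)/monomer, and the first minus the second, using each pellet's own protein content. Only a gain beyond replicate error supports additional binding, and wash losses make the occupancies minimum estimates.
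5. For hydrolysis, use the ADP slopes from the whole-mixture aliquots and calculate (A − B − C)/monomer concentration. Confirm any activity with phosphate release, a mock purification, and active-site mutants.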